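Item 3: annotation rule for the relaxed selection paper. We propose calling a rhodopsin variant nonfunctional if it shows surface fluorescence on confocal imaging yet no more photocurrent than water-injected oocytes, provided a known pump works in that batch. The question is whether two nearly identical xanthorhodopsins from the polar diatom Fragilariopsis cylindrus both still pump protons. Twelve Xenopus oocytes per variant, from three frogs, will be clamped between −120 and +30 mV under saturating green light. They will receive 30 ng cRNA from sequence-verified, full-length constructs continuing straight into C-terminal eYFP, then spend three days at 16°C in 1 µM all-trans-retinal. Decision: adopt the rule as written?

A silent variant would become evidence for relaxed selection, so I need silence in an oocyte to mean loss of function in the diatom. Suppose the reference pump works, the cell rims glow, and one variant gives nothing in all three frogs. Could that protein still be a good pump?

Sequence verification excludes a cloning error. Retinal is supplied, saturating green light suits this family, and the voltage range is broad enough that an unfavourable potential is unlikely to hide all current. Twelve oocytes from three frogs deal with a poor batch. None of that addresses a defect that the host or construct imposes on every cell alike.

These are full-length algal proteins, and diatom xanthorhodopsins can be plastid residents with N-terminal targeting sequences. An oocyte has no plastid and may process such a leader incorrectly, impairing folding or delivery. Confocal imaging cannot reliably separate plasma membrane from the endoplasmic reticulum just beneath it, and eYFP can fluoresce while its partner is misfolded or lacks retinal. The direct fusion could also interfere, particularly if the variants differ near the C terminus. Since a pump moves only one charge per cycle, a modest shortage of working surface protein, or slow turnover, could put its current at background. The reference pump shares none of these particular liabilities.

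Near identity offers some comfort if one variant works, but a few residues can change trafficking as readily as transport. I would then have a convincing difference between the variants with two quite different explanations, only one of which supports the paper.

I would run the recordings as planned but reject the rule as written. Clear outward photocurrent supports pumping, while a negative should be annotated as no detectable photocurrent in oocytes. Only if a variant is silent would I test both, without eYFP or any predicted leader, for light-driven, protonophore-sensitive pH changes in retinal-supplemented E. coli. Pumping there would mean functional. A properly pigmented variant that stays inactive beside an active sibling would justify probable loss of function, and anything else stays unresolved.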